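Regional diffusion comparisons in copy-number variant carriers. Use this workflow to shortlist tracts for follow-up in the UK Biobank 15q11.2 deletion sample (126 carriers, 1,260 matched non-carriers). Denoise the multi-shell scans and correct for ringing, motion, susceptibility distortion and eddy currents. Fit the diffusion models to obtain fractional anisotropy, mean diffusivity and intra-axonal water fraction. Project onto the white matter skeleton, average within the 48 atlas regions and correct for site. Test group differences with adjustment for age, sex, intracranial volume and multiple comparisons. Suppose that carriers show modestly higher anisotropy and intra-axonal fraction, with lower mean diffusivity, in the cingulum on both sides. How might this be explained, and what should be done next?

I'll start with the size of effect this sample can detect. With 126 carriers and 1,260 non-carriers, the standard error is roughly 0.09 standard deviations, so surviving correction takes about 0.3. For anisotropy, that is roughly 0.01, a modest but plausible difference.

Could the model manufacture it? Intra-axonal fraction depends on assumptions about diffusivities and fibre arrangement, but a bias shared by both groups largely cancels. The cingulum is fairly coherent, and anisotropy and mean diffusivity do not depend on those compartment assumptions. The three measures come from the same signal, so they are not independent confirmations, but a quirk of the compartment model would not explain them all.

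I also consider partial volume and motion. Fluid diffuses roughly four times faster than white matter, so a percentage point less fluid could shift diffusivity by a few percent. However, skeleton sampling and head-size adjustment limit this, and carriers would need systematically less contamination on both sides. Extra motion would more likely lower their anisotropy. Neither seems the leading explanation.

I read this as a probable real difference in cingulum microstructure, consistent with denser axon packing or less extracellular space, possibly involving altered myelination. Reduced CYFIP1 dosage is a plausible contributor, although diffusion cannot establish the cellular cause or imply healthier tissue. I would shortlist both cingula, confirm the effect with native-space tractography and motion and free-water checks, and examine radial diffusivity and orientation dispersion. I would then seek independent replication, test duplication carriers for an opposite trend, and add myelin-sensitive imaging and cognitive measures.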